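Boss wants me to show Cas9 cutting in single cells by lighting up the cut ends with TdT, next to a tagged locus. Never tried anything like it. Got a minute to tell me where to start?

Start by proving you can detect a cut, because ordinary TUNEL is built for thousands of ends and you'll have two. Use a guide against a repeat array, ideally beside your tag, before attempting a single site.

Deliver Cas9 as a ribonucleoprotein and fix at about 1, 3 and 6 hours in 4% formaldehyde for 10 minutes. Permeabilise with 0.5% Triton, tail with TdT and BrdUTP for an hour at 37°C, and detect with anti-BrdU, skipping denaturation. Cas9 clings to its cut ends, so try mild proteolysis, checking that your tag survives. If you use a bulky dye-dUTP instead, start with 50 µM against 10 µM total natural dNTPs for 12 hours, since TdT seems to add it slowly and can leave ends dark.

Include dead Cas9, no-TdT and DNase controls, and confirm cutting by amplicon sequencing. Expect only some loci to be broken at any moment.

If single cuts are too faint, try STRIDE, which adds rolling-circle amplification, or score 53BP1 at the tag as an indirect readout.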